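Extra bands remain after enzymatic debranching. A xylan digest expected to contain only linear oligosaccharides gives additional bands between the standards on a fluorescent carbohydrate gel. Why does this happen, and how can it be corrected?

The extra bands are most likely oligosaccharides carrying substituents that the debranching enzyme cannot remove. Split the digest, add one treatment to each portion and see which makes the bands collapse into the linear ladder.

1. Glucuronic acid remains after arabinofuranosidase treatment, and its charge alters migration. Add a GH115 glucuronidase, since GH67 acts only at the nonreducing end. Start here for wood or straw xylan.

2. Arabinose on doubly substituted xylose resists many arabinofuranosidases. Combine a GH43 specific for these sites with GH62 or GH51. Start here for cereal grain xylan.

3. A single arabinose can resist even excess GH62 when the neighbouring xylose carries arabinose or glucuronic acid, possibly through crowding. If you used GH62, try GH51, then GH115 for acidic bands, since adjacent arabinose can block that too. This may not hold for every GH62, so check yours on standards with isolated and adjacent arabinoses.

4. Acetyl or feruloyl esters block enzymes, unless the xylan was alkali extracted. Treat with 0.1 M sodium hydroxide for an hour or two at room temperature, then neutralise, desalt and redigest.

5. Digestion may simply be incomplete. Add fresh enzyme overnight and check whether the bands fade.

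Run enzyme-only, undigested substrate and label-only controls on the same gel to expose contaminating sugars and dye artefacts. Also mix some ladder into one sample, because salt can shift linear products away from their standards. Desalt if that ladder shifts too.

If bands survive everything, use mass spectrometry on the unlabelled digest. It will reveal hexose contaminants and acidic groups, but arabinose and xylose have identical masses, so resistant pentose side chains need linkage analysis or NMR.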